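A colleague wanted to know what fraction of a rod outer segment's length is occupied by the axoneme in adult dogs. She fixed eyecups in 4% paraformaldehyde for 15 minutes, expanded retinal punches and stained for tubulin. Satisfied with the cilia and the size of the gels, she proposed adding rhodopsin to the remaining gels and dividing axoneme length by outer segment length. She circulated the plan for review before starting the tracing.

The denominator is the weak point. After such short fixation, canine outer segments tend to be torn and distended, probably because their stacked membranes were never adequately stabilized. Cilia and gel size look fine regardless, so neither of her checks addresses this. Taking a ratio cancels uniform expansion, but it cannot cancel breakage or uneven swelling.

She should start again with eyecups held in 4% paraformaldehyde for 3 hours and in 2% for another 24. Punching, anchoring and gelation follow, then an unshortened SDS denaturation of 90 minutes at 95°C. She need not fear the added crosslinking, as the tissue still enlarges about four times and centrin and CEP290 retain their positions. Whether less time would suffice is unknown.

Before tracing, she should view rhodopsin and cone arrestin beside an unexpanded section and confirm that the outer segments are continuous and similarly shaped. Frozen archival eyes fixed this way could provide 20 µm sections for practice, but these show mild damage, so her final ratios should come from unfrozen punches.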